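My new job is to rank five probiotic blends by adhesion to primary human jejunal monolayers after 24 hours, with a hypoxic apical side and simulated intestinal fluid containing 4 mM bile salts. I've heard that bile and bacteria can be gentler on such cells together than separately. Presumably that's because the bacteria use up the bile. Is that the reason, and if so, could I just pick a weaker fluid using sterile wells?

The effect is real in hypoxic duodenal co-cultures: bile or commensals alone wreck the layer, while together they leave it intact. Bile depletion is only one candidate, though. Perhaps the bacteria reduce cellular stress, or bile curbs their growth. Sterile wells can't tell me what colonized jejunal cells will tolerate.

I'll cross 0 and 4 mM with and without each blend, in hypoxic triplicates, reading live/dead staining and Lucifer Yellow at 24 hours. If the combined wells match those with neither, I'll rank adhesion at 4 mM, regardless of the single-ingredient controls.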